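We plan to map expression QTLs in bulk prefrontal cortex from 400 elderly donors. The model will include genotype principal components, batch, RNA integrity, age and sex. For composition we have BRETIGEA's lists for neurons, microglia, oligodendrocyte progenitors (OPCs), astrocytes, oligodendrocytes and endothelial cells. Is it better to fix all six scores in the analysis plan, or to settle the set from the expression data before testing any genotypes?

Ancestry is the usual worry in QTL mapping, but your genotype components already address it.

I would look instead at the assumption that a quantity is measurable because a database has a list for it. Combining many readings recovers a hidden quantity when they respond to it in common. When they have little in common, you get an equally official-looking number that is sensitive to the choice of readings.

In aged human cortex, BRETIGEA's OPC list is such a case. Its genes typically correlate with one another at about 0.1, whereas the other types reach 0.4–0.8, and its estimates vary with the markers selected. The reason is unknown, as is any effect on QTL estimates. With all six fixed in advance, you could end up describing an association as independent of OPC abundance without having measured that abundance reliably.

Take your second option, with the other five types as the default, and write the selection rule into the plan. For each type, compute the median Pearson correlation across donors among all pairs of its top 100 markers. Around 0.1 argues for exclusion and 0.4 or more is generally usable, as rough guides. Next, sample 50 of the top 500 markers at random, or 25 of the top 250 for OPCs, estimate composition, and repeat 100 times. Correlate the estimates between runs, exclude types that do badly on both checks, and freeze the covariates before testing genotypes.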